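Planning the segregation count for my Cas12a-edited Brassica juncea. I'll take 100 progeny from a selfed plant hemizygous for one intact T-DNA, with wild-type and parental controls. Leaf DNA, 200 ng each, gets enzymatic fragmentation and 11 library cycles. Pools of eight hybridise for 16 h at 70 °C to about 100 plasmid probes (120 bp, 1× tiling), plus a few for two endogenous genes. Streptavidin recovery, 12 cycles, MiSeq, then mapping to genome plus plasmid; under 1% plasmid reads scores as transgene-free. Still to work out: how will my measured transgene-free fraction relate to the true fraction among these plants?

The measured fraction should closely match the true one. I expect about 25 transgene-free plants, with roughly 17 to 33 arising by chance. That spread comes from segregation, and the assay counts whichever plants I actually have.

Selfing gives one null to two hemizygotes to one homozygote. Both carrier classes offer kilobases of target to many probes, so successful capture should put them well above 1%, plausibly at tens of percent. Nulls will yield endogenous-gene reads and off-target genomic background, confirming that their libraries worked.

Could index swapping during pooled amplification make nulls look positive? With a panel this small in a genome of roughly 1 Gb, one capture round leaves plenty of background reads in every library. Misassignment of roughly a few tenths of a percent should therefore leave nulls below the cutoff, especially with unique dual indexes. The wild-type control, pooled with carriers, will show that floor, and the parent will show the single-copy signal. I'll score as planned and compare the count with 3:1.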